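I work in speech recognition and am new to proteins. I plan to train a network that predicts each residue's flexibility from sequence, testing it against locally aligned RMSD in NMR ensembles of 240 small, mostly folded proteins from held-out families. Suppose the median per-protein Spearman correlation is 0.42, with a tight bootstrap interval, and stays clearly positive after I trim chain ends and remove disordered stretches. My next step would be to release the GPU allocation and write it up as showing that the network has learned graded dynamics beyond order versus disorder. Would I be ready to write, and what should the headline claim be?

Holding out families deals with most leakage, and 240 proteins with a tight interval make sampling noise a small concern. Trimming ends and disordered stretches removes the easiest way to score well. Local alignment also limits the artefact where one hinge makes a whole rigid domain look mobile. So I'd believe the correlation.

The harder part is what still varies within the folded regions. Helices and strands generally have low local RMSD, while loops and turns have higher values. Those loops are ordinary parts of folded proteins, so they survive your disorder filter, and they are quite predictable from sequence. A network that only recognised loops and exposed residues could plausibly reach 0.42 without ranking mobility within either class. It would be like predicting frame energy well just by telling vowels from consonants.

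Could the target itself rescue the claim? Unfortunately, an NMR ensemble is a set of structures fitted to experimental restraints, and its spread grows wherever those restraints are sparse. That can reflect motion, but also missing measurements, and exposed loops tend to have fewer restraints. This makes the shortcut more likely to work. I think there is a substantial risk that static structure explains much of your score, though I can't tell how much.

I'd keep the GPUs through one more analysis, in case it prompts retraining. Compute secondary structure and solvent exposure from the deposited coordinates with DSSP, which is cheap, and measure each protein's partial rank correlation between prediction and RMSD after controlling for both. If that stays clearly positive, you have signal beyond those simple features, although calling it dynamics would still need a direct measure such as NMR relaxation.

You aren't ready to write the stronger claim yet. The headline you can support today is that the network predicts local NMR ensemble variability in held-out families, including within ordered regions.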